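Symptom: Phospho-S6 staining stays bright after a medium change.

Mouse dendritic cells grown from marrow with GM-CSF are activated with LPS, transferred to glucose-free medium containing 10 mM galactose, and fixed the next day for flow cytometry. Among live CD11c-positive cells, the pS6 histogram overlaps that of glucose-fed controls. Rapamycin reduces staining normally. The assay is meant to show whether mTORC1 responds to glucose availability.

Likely cause: Galactose preserves the energy supply. Nitric oxide output stops and respiration recovers, so AMPK does not restrain mTORC1. HIF1α disappears regardless and cannot confirm inhibition.

Remedy: Leave out the galactose and lower glucose alone. Following 8 hours of normal activation, wash cells into 10 mM or 0–2 mM glucose with dialysed serum. Stain about 20 hours later, keeping the viability dye and a 20 nM rapamycin tube. Expect much dimmer pS6 in deprived cells, and confirm increased pACC in a matched sample.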